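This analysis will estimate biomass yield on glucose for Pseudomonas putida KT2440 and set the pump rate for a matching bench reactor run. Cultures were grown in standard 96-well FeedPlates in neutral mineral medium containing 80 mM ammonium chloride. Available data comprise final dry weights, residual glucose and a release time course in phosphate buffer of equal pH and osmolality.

Glucose input will be remeasured in the same plate type with sterile culture medium. Ammonium approximately halves detectable delivery from this matrix, flattening out above roughly 20 mM, so buffer data would halve apparent yields and double the pump rate. Evaporation-corrected triplicates below about 13 mg will be fitted as mass = rate × time + initial burst. Yields will refer to assayable glucose, because ammonia may convert some glucose into products of unknown nutritional value. High-release silicone, being almost insensitive to ammonium, pH and osmolality, would require its own calibration.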